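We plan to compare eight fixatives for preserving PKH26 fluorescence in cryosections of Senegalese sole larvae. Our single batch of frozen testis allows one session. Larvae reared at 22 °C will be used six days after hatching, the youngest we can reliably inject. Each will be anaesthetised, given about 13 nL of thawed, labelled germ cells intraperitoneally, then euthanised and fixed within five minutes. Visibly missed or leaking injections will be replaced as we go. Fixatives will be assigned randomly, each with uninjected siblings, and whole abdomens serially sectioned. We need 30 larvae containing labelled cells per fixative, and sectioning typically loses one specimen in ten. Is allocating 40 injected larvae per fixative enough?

We start with the known loss. Forty larvae at 90% recovery gives 36 per fixative, with a standard deviation of about 1.9. We fall short only by losing eleven or more, which for independent losses happens about 0.15% of the time per group, or roughly 1% across all eight.

Next we ask whether a successfully sectioned larva will contain labelled cells. In a transplantation experiment, rejection, cell death and failed colonisation could remove many recipients from the count. Here we fix within five minutes, so none has time to act. Thawing and labelling may damage some germ cells, but PKH26 stays in their membranes and we don't need them to engraft. Anaesthesia and injection could likewise compromise later survival without affecting our numbers. Missed and leaking injections are replaced as we go, and serial sectioning of the whole abdomen means we won't miss the deposit by sampling the wrong level. The 320 injections use only about 4.2 µL, plus replacements and needle dead volume.

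The fixatives do more than hold tissue together. Alcohols and other solvents can extract a lipophilic dye, and some fixatives may retain loose cells poorly. But a group that loses its signal this way has given us the result we are looking for, and extra larvae wouldn't rescue that fixative. Aldehydes, especially glutaraldehyde, can add autofluorescence, as can gut contents, but uninjected siblings in each fixative show us that background. Any drift in the cell suspension over the session is spread among groups by random assignment.

That leaves occasional unnoticed injection failures. Even if we suppose one in twenty, we still expect about 34 usable larvae per group, and nothing described suggests a much higher rate.

Forty injected larvae per fixative is enough, with only a small risk of falling short through handling losses, so we go ahead as planned.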